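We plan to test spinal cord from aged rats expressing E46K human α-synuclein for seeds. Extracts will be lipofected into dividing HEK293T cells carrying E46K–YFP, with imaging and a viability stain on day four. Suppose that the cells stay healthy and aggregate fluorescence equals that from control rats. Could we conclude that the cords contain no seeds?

The usual worry is that toxic extract has killed the responding cells, but healthy cultures would argue against that.

My concern is that your evidence of absence rests on something the seeds must go on to accomplish. Whatever exists but cannot take that further step drops out of the count. Staining for the copper pump ATP7A works this way: it shows protein concentrated in the Golgi, and a scattered variant can be mistaken for a degraded one.

Your seeds must accumulate visible YFP aggregates while the cells divide. If they cannot, you would dismiss active tissue. You could conclude only that this reporter did not respond.

In E46K mice given E46K fibrils, brain seeds can go wholly undetected by the matching reporter, possibly because they aggregate too slowly. Full-length E46K,A53T–YFP detects them. Rat seeds may behave differently, so pilot that double mutant alongside E46K, wild-type and A53T reporters, each against its own control background. Also blot the cords for insoluble α-synuclein. Aggregates without a cell signal would point to an unsuitable reporter.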